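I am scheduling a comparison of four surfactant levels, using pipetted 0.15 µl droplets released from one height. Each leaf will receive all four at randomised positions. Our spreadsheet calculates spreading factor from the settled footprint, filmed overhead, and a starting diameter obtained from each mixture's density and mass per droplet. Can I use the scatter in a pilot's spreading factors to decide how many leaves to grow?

Most people would worry about differences between leaves, but putting every mixture on every leaf handles that.

I would look at what you divide by, because a reference with variation of its own passes it into the result. Dividing liver MRI signal by muscle signal can make iron estimates less precise, possibly because the muscle reading is weak and unsteady. In droplet work the damage can be systematic: stronger surfactant mixtures more often carry bubbles, look larger before impact, and receive unfairly low scores that no replication repairs.

That happens only when the starting diameter is read from an image. Yours comes from mass and liquid density, and a bubble weighs practically nothing, so air cannot inflate it.

Go ahead with the pilot. Take the standard deviation of the within-leaf differences in spreading factor, choose the smallest difference worth detecting, and get your leaf count from an ordinary paired power calculation.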